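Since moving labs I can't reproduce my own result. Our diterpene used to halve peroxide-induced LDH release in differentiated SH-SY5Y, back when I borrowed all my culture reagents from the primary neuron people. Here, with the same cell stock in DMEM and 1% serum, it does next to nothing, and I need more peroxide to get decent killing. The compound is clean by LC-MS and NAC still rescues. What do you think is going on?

The move probably changed your medium in a way that matters. The primary neuron people most likely gave you Neurobasal with B27, perhaps the antioxidant-free version. Compared with that recipe, DMEM with 1% serum blunts peroxide killing and can hide protection by the diterpene carnosic acid, so yours may behave similarly. NAC can scavenge peroxide directly and rescues in both, so it doesn't clear your medium.

The component responsible is uncertain. Many DMEM formulations contain 1 mM pyruvate, roughly four times as much as Neurobasal, and pyruvate rapidly destroys peroxide. That could explain the higher dose, and the resulting short, sharp insult may be harder for your diterpene to counter. The compound may also be less stable or less available in DMEM with serum, which LC-MS of the stock wouldn't reveal.

Ask your old neighbours exactly what you borrowed, including which B27, since the standard one contains catalase and vitamin E. If nobody remembers, use serum-free, phenol red-free Neurobasal-A with 0.4% antioxidant-free B27. One day before treatment, switch one batch of differentiated cells into the old medium, your current medium and pyruvate-free DMEM with 1% serum. Run fresh peroxide from about 25 to 600 µM in each, with vehicle, your usual diterpene dose, NAC and 5 µM carnosic acid as a medium-sensitive reference, and compare protection at matched injury. Give each medium its own blank and full-lysis control, because serum contributes LDH and pyruvate can interfere with the assay.

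If both alternatives restore protection, pyruvate is the likely culprit. If only the old recipe does, go back to it, and swap serum and B27 between the two base media when you want to identify the component responsible.

Should the old medium fail too, look next at differentiation, since tired retinoic acid, a new serum lot or different coating can change the cells' sensitivity. Repeat the whole protocol with the old reagents and fresh, light-protected retinoic acid. A weak peroxide bottle could also explain the dose shift, though hardly the lost protection, and is cheap to replace. As a fallback, try a 16 to 24 hour pretreatment, which helps compounds that act by inducing antioxidant defences.

Your original result may well be sound but medium-dependent, which is worth stating when you publish.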